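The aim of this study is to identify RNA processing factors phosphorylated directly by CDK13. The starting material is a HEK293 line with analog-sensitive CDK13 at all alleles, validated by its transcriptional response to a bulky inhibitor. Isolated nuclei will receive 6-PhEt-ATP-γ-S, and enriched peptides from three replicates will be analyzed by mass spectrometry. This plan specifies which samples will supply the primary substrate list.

Ordinarily the knock-in alone would be analyzed, but drug sensitivity does not guarantee enough labeling, and most detectable targets could be missed. We will therefore express supplementary tagged CDK13-AS in this line, requiring elevated expression and cyclin K coprecipitation. As the benefit for CDK13 is uncertain, these samples will qualify only if their thiophosphate ester signal clearly exceeds that of the knock-in and negative controls. Candidates will be checked against inhibition at endogenous expression. If the unsupplemented line already labels strongly and specifically and yields known substrates, it will be used instead.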